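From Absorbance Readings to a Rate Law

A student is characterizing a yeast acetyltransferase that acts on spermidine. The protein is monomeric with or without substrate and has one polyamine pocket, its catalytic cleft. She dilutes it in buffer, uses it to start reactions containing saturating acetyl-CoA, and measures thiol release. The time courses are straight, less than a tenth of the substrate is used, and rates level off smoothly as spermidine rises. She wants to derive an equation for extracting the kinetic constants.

An initial rate reflects the state an enzyme occupies during the measurement, and that state can depend on earlier handling. In SpeG, polyamine binds an allosteric site between subunits and appears to prime catalysis. That is the reason for diluting and pre-incubating SpeG with polyamine before adding acetyl-CoA. This student's protein remains a monomer and binds spermidine only in its catalytic cleft, so it has no such site to fill. Her enzyme-started reactions can be analyzed in the ordinary way.

Let E be free enzyme, S spermidine and ES their complex. With acetyl-CoA saturating, the complex forms at k₁[E][S] and disappears at (k₋₁ + kcat)[ES]. At steady state these rates are equal, giving [E][S] = Km[ES], where Km = (k₋₁ + kcat)/k₁.

Total enzyme is E₀ = [E] + [ES], so substitution gives [ES] = E₀[S]/(Km + [S]). Each turnover releases one CoA, and therefore v = kcat·E₀[S]/(Km + [S]).

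She should convert blank-corrected absorbances to rates using thiol standards, fit this hyperbola by nonlinear regression, and report kcat and Km with their uncertainties.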